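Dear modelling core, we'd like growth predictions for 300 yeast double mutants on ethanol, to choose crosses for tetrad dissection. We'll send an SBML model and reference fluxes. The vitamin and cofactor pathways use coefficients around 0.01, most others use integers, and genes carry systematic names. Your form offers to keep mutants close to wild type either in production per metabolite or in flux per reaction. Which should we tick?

Dear colleagues, one of those options adds up quantities that can be made larger or smaller just by rewriting an equation. A penalty assembled that way partly measures how the problem was typed, and the best solution can change with the typing.

In your file, a pathway written in hundredths needs a hundred times the flux to move the same material. The flux option, minimization of metabolic adjustment (MOMA), would resist changing it and shift the disturbance elsewhere. Double mutants could look too healthy or too sick, sending you to dissect the wrong crosses.

Please tick production per metabolite. Linear and quadratic MOMA can give different lethal pairs for chemically identical models, whereas metabolite turnover is unaffected by reaction scaling. We'll split reversible reactions, total the production of each intracellular metabolite, including ATP and NADH, and minimize the summed absolute deviations from your reference. As a control, we'll rescale several reactions with their bounds and reference fluxes, which should preserve growth and distance. Expect even this method to miss most real interactions, so we'll send growth-maximizing predictions alongside the turnover results.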